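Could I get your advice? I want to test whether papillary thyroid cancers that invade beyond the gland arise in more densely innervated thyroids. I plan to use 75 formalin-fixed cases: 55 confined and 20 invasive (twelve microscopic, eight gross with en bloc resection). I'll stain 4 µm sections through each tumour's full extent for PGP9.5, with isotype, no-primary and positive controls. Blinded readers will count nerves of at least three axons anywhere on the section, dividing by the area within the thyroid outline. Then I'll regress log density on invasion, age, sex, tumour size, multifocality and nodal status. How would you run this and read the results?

A count per area works as a density when the objects counted come from the area measured. On a section containing only thyroid, that happens automatically. Your sections will also contain varying amounts of surrounding tissue, whose nerves enter your numerator while its area stays out of your denominator.

That surplus will follow invasion. Confined tumours usually come with a thin rim of soft tissue, whereas en bloc specimens bring fat, strap muscle and sometimes tracheal or oesophageal tissue. Blocks showing microscopic extension may also favour the gland's edge. Because nerve bundles are sparse within thyroid and plentiful around it, the error could be large. As a rough illustration, ten internal nerves plus ten external ones would double the apparent density of an unchanged gland. Your staining controls and blinding cannot detect this, and adjusting for tumour size will not remove it.

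Gross tumours can also engulf existing nerves outside the gland. That adds to the bias, but nerves need only be on the slide to inflate your count, so dropping those eight cases would not fully repair it.

As written, you will probably find higher density in invasive cases even if thyroid innervation is identical. I would draw the thyroid outline first, reconstruct its contour where tumour breaches it, and count only nerves inside it. Record tumour, non-neoplastic thyroid and extrathyroidal tissue separately, each over its own area. Use non-neoplastic thyroid at comparable distances from the capsule as your main measure, ideally including the opposite lobe. Model counts with an area offset, which accommodates zeros, and check microscopic and gross invasion separately. An excess that persists within uninvolved thyroid would support your association, though not causation, while one that disappears points to the extra tissue sampled.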